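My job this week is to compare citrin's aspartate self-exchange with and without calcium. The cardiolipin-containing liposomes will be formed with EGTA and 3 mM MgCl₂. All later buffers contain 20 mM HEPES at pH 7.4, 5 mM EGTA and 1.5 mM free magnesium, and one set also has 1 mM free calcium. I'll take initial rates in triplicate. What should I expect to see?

Adding something to only one set makes me ask whether it also fills a general need that goes unmet in the other. If it does, it earns credit for a specific action it may not have. With anionic liposomes in dilute buffer, calcium can do exactly that. Chelating it leaves the headgroups short of counter-charges, apparently destabilises the vesicles, and makes its return look like activation.

For that to happen, though, the calcium-free set has to be deprived of divalent cations. Mine has magnesium from reconstitution onwards, at a level that supports transport, and the calcium set has the same free concentration.

I'll go ahead as written and read the comparison at face value. Under these conditions citrin doesn't depend on calcium, so I expect good uptake at about the same rate in both sets.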